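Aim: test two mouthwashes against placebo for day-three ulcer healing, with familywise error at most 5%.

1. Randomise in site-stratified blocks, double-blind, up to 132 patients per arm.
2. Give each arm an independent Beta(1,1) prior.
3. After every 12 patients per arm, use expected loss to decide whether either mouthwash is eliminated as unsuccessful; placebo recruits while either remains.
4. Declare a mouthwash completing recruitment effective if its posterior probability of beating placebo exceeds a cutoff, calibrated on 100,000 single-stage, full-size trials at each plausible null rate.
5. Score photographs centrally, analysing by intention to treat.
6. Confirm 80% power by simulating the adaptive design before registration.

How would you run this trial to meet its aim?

The apparent mismatch is that the cutoff comes from single-stage simulations, while the real trial has up to eleven looks. Repeated looks inflate false positives when they offer extra chances to declare success. Here they can only eliminate a mouthwash, and success still requires completing recruitment and passing the final cutoff.

Imagine that all 132 outcomes in each arm were fixed in advance. Any mouthwash reaching the end has the same data as in the single-stage trial, and so does placebo, because it keeps recruiting. With independent priors, the posterior comparison is also identical. Every false claim in the adaptive trial would therefore have occurred in the single-stage one, while some are removed by elimination. This holds whatever the loss function, provided that a dropped arm's places are not used to enlarge the others.

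Two comparisons sharing a placebo do create multiplicity, but I read your calibration as controlling the chance of either false claim, as the aim requires. If one mouthwash works, only the other can produce a false positive, so that case should be less demanding. Calibrating across plausible null rates covers the dependence on background healing, provided you use the strictest resulting cutoff. Simulation error is roughly 0.07 percentage points, which is of little practical importance.

Early elimination could discard a useful mouthwash, especially after only twelve patients. That costs power, and step six measures it using the actual adaptive design. Changes in the patient mix over time should not favour either treatment, since blocked randomisation keeps placebo recruitment concurrent.

I would run the trial as planned, registering it once the power simulation confirms 80%. I am confident that the interim eliminations add no risk of exceeding the calibrated familywise error, and they will probably make the trial slightly conservative.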